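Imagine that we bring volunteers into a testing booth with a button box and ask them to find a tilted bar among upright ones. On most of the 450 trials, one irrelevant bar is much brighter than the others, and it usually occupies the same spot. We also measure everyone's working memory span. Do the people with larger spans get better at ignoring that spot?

You will want to take rare-spot minus frequent-spot response time, call it S, and correlate it with span, Y. But in online colour-singleton search, that score is solid for the group and unreliable for the person. A null can mean nothing, and a handful of people can create an association. Our task is close enough to deserve the same precautions.

So keep some trials with no bright bar. Rare-spot minus no-distractor time gives you capture, C. Now get the reliability of S, C and Y. Split the trials randomly 5,000 times, correlate the half scores, correct with 2r/(1+r), and average. Flag outliers using the minimum covariance determinant on odd-trial and even-trial scores, and report reliability with and without them.

Multiply the reliabilities of S and Y and take the square root. That is the largest correlation you can expect. If our sample couldn't detect it, we work on the measure first. If reliability is adequate, we rebuild S and C from different halves of the rare-spot trials, so that they share no trial noise, and present the correlation with span both raw and with C partialled out.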